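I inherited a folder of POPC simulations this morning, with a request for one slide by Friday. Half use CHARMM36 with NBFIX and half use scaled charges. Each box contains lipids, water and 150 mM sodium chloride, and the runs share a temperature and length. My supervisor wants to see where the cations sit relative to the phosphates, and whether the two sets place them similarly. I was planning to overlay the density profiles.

The only cation here is sodium, and that settles how much work this needs. I would hesitate with calcium on this lipid. NBFIX can remove much of calcium's direct binding while leaving hydrated ions at the same depth, so similar curves can mask a large disagreement. In that case I would need ions per lipid within 0.325 nm of the phosphate and carbonyl oxygens, plotted against bulk concentration.

Sodium binds weakly and differs little between these models, so there is no comparable gap for the curves to mask. I have also been asked about position, which a profile shows directly. The overlay will do.

I'll discard equilibration, recenter the bilayer in each frame, and bin sodium, chloride and phosphorus along the normal with the same settings for both sets. Then I'll average the leaflets, add error bands from block averages, and note the plateau concentrations in the caption. If the sodium curves overlap within those bands, the slide will say that both models distribute sodium similarly.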